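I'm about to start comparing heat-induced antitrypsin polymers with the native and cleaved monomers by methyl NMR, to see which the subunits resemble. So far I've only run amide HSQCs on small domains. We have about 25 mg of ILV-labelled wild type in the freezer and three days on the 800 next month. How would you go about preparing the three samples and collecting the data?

I'd make all three from one batch and compare methyl HMQC spectra, which preserve the TROSY benefit if your protein is deuterated.

1. Keep 4 mg native.
2. Digest 8 mg with chymotrypsin (1 mol per 1.5 mol antitrypsin, 37 °C overnight), piloting by gel since much is lost as covalent complex. Add inhibitor, repurify by anion exchange and confirm the P1-P1′ cut by intact mass. V8 yields more but leaves the inserted strand four residues short, creating shifts that look polymer-specific.
3. Heat 12 mg at 0.5 mg/mL and 55 °C overnight, piloting by native PAGE first. Remove monomer by gel filtration.
4. Dialyse together into D2O containing 25 mM phosphate and 50 mM NaCl, pH 7.5. Aim for 150 µM monomers, yield permitting, and 400 µM polymer subunits in Shigemi tubes.
5. Record at 35 °C, with carbon centred at 18 ppm and 20 ppm wide. Allow three hours per monomer and two days for polymer, in blocks to catch deterioration. If polymer peaks are broad, run polymer and cleaved samples at 55 °C.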